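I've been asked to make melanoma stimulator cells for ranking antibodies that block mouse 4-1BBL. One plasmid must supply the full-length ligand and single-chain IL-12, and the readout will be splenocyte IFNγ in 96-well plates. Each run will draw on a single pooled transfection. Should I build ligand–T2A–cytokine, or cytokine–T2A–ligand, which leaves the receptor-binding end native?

Variable transfection is the obvious threat to a ranking, but all wells in a run will share one pool. What needs thought is that a surface protein and an exported protein will be translated in succession. Their order can decide delivery as well as who carries the linker's leftovers. With the exported one leading, a follower that must keep its N-terminus cytosolic may hardly be displayed. Perhaps the ribosome is already committed to the translocon, though the cause hasn't been established.

For me, that follower would be 4-1BBL, which is type II. Behind IL-12 it can almost disappear from the surface, while cytokine output looks fine. My antibodies would have next to nothing to block on these cells, and I could score good ones as inactive.

So I'll build ligand first: Kozak, 4-1BBL with its anchor and no stop codon, T2A, then IL-12 with the p40 leader. At 48 hours I'll require both staining on intact cells and cytokine in the medium. Since the remnant may reduce potency, I'll check the assay window against separate plasmids at the same total DNA mass. I would much rather have a displayed ligand with twenty extra residues than a native end that never appears outside.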